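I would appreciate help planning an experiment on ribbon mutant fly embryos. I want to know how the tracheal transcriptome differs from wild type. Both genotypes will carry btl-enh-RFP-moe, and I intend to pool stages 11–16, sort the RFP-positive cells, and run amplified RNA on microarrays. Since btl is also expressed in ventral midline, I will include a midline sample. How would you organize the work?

Find out what your sort collects before paying for arrays. With that reporter at those stages, trachealess ends up only about twice as abundant as in whole embryos, and transcripts from outside both trachea and midline remain plentiful. Your midline sample will not cover them, so an apparent tracheal difference between genotypes could lie in another tissue.

The reporter can be seen in amnioserosa, lateral ectoderm and endoderm. Perhaps those cells get selected, or perhaps unlabelled or autofluorescent cells are carried along. I would proceed as follows.

First, choose qPCR markers specific to each of six tissues: trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm. Confirm that all are easy to detect in unsorted cells, since you cannot show the loss of something you could barely measure.

Second, dissociate embryos lacking the reporter and use their cells to place the fluorescence gate.

Third, sort a few small, independent collections of each genotype. Save some of every suspension before it enters the machine.

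Fourth, measure the panel in both fractions, normalize to stable reference transcripts, and divide sorted by unsorted values.

Fifth, judge the whole panel, which is the step that matters most. Tracheal markers must go up strongly, and every other marker except midline must all but vanish. If so, retain the label and gate. Anything less means you have a mixture, though the qPCR will not tell you why.

Sixth, if it is mixed, try a label more specific to trachea. I cannot say how much cleaner that will be. Raise the fluorescence threshold and gate out clumps at the same time, because stray cells can accompany any label. Rerun the small sort after each alteration.

Finally, when one label and gate pass in both genotypes, fix those settings and collect for the arrays, with your midline control included.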